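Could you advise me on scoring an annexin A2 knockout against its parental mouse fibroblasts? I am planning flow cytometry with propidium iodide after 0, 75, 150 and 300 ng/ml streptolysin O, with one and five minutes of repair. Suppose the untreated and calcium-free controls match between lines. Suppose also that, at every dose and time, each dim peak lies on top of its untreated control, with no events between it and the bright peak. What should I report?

Report the percentage of cells below an ordinary valley gate, plotted against dose for each repair time.

The time to distrust that gate is when wounded cells form a dim peak to the right of the untreated one, or spread into the space between peaks. It can then pass cells that most probably have some leak left. Different labs have different experiences of this, which is why it is worth checking your own overlays.

In the case you describe, the dim peaks coincide with their controls and the intervening space is empty. There are no partly stained cells to misclassify, and a gate at the upper edge of the untreated population would give essentially the same answer.

Set one valley gate and apply it to at least 10,000 cells per sample. Repeat on independent days, glancing at the overlays each time, and treat the days as your replicates. With wounding and baselines matched, a reproducible drop in exclusion supports poorer repair in the knockout. Go ahead with the valley gate, and keep five minutes for routine work if both times tell the same story.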